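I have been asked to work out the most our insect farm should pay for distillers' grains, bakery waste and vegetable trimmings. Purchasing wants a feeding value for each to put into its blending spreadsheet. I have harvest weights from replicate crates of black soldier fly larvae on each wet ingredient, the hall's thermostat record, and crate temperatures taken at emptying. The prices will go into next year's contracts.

The spreadsheet assumes that an ingredient keeps its value when blended. Would these? If the grains overheated alone but stay cool in a mixture, I would undervalue them. Mild warming could make me overpay instead.

My records cannot settle this. Wet feeds heat on their own schedules, and neighbouring crates can be over 20 °C apart before converging at emptying. I will mark any price as provisional because earlier temperatures are unknown.

Above all, I need a run with a core logger in every crate from filling. Each day I will also check pH, edge temperature and where larvae gather, and weigh a sample. Plotting 100 × ln(later weight / earlier weight) / days against time will show whether growth sags during or after heating. I will count survivors too.

If only one ingredient runs hot, regression will not rescue me. I would need cooled and uncooled crates of each, with equal ration, moisture and density, and matching cooled curves. A narrower weight gap would implicate heat.

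Before we sign, I will try the proposed blend at production depth, where its heating rightly counts towards yield.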